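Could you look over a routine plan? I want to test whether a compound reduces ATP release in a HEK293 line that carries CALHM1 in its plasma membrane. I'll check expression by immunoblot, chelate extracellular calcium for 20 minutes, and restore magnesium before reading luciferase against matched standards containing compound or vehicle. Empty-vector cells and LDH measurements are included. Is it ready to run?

Pairing an expression check with an assay of surface function does make me pause. Cells can make plenty of a protein without sending it where it works, and it then appears dead. That is probably why the related CALHM6 gives no detectable ATP release on brief calcium removal. In macrophages, it is assayed instead over three hours in normal medium with poly(I:C), LPS and 1 mM ARL 67156.

That problem requires a channel stranded inside the cell, though. Yours sits in the plasma membrane, and it is CALHM1, for which calcium removal is an established trigger. Your empty-vector cells will supply the background, so run the 20-minute assay as written.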